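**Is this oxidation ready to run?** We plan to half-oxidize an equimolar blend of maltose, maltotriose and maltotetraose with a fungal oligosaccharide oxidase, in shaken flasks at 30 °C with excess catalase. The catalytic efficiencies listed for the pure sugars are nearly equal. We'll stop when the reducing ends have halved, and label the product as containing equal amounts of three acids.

**Best answer:** Peroxide damage is the usual worry, but your catalase covers that. My question is about describing a blend from measurements on its isolated ingredients. That assumes that they keep their relative rates when competing through a long reaction, which separate assays never test.

Your label rests on this assumption, and a reducing-end total can't say which sugar reacted. At least one fungal AA3_1 dehydrogenase favors longer chains in mixtures more than its constants predict, for unknown reasons. For your oxidase that is only a suspicion, but it would leave you with more four-residue acid than the label claims.

Similar efficiencies don't guarantee equal consumption, so pilot the blend in triplicate under your flask conditions. Sample at about 1, 3 and 7 hours, adjusting to bracket half conversion. Measure all three sugars and all three acids by hydrophilic interaction chromatography, each against its own standards. Confirm that sugar plus acid stays constant for each length, and write the label from the composition at your stopping point.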